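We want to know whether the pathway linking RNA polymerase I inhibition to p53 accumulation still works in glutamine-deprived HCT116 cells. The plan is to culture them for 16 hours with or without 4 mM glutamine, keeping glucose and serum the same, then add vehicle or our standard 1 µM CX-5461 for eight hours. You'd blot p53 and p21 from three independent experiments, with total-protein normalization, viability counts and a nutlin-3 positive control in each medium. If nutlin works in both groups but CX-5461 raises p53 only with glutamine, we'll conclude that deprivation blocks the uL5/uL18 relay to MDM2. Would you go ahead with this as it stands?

Your controls handle the most general explanations for a missing p53 response. Glutamine withdrawal can slow translation, but comparable accumulation with nutlin would show that the cells still make p53 and that MDM2 still controls its turnover. Viability counts cover cell loss, and total-protein normalization avoids relying on a housekeeping protein that changes with starvation.

Nutlin binds MDM2 directly, though, so it cannot tell you which upstream signal CX-5461 generates. At 1 µM, CX-5461 also poisons topoisomerase II and causes replication stress, which can stabilize p53 through ATM and ATR without uL5/uL18. Sixteen hours without glutamine is likely to reduce DNA replication substantially. Deprived cells could therefore sustain less damage and accumulate less p53 while responding normally to nutlin. That is exactly your predicted pattern, with the relay intact.

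The relay might also receive no new input. Starvation can itself suppress Pol I transcription, leaving little for the drug to inhibit. Raised p53 in the deprived vehicle lane might hint at this, but a low level would not distinguish an absent stimulus from a blocked relay. Three experiments would simply reproduce both ambiguities.

I would therefore replace CX-5461 with about 5 nM actinomycin D, which preferentially inhibits Pol I with little DNA damage, and keep the rest of the design with two checks. Confirm by uL5 or uL18 knockdown that the response in fed cells needs the relay, and measure short-lived 47S pre-rRNA in both media to establish that there is ongoing transcription for the drug to suppress. Losing a relay-dependent response despite that suppression would support a defect between Pol I and MDM2. As it stands, the risk of mistaking reduced DNA damage for a blocked relay is too high to go ahead.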